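When does failing a test say little about a candidate? In membrane complexes, capturing one protein often brings down a true partner although the reverse experiment fails, possibly because the complex comes apart during capture. Insisting on both directions throws out real subunits.

Drug-pocket searches suffer similarly. FTMap counts clusters of simulated probes, and its customary minimum excludes many real regulatory pockets in membrane receptors, probably because the probes are shared among competing spots. Both tests suit the model case and penalise other genuine ones.

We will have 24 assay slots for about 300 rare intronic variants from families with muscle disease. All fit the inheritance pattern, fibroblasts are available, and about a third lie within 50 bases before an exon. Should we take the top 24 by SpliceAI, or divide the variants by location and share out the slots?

One league table with a fixed number of places shuts out any class that habitually scores low. Branchpoint variants occupy the position of the rejected subunits and pockets, although the cause of their low scores is unknown. Taking the top 24 could leave a solvable family undiagnosed. Because real cases can score zero, a more generous cutoff is not enough. Divide by location, as follows.

1. Alongside SpliceAI, check every variant against mapped branchpoints with BPHunter, keeping scores of 3 or more.
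2. Rank whole-motif deletions and changes at the branchpoint or position −2 first.
3. List separately any new acceptor dinucleotides between branchpoint and natural acceptor, even weak ones.
4. Give both classes protected slots, in numbers guided by segregation and phenotype fit.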